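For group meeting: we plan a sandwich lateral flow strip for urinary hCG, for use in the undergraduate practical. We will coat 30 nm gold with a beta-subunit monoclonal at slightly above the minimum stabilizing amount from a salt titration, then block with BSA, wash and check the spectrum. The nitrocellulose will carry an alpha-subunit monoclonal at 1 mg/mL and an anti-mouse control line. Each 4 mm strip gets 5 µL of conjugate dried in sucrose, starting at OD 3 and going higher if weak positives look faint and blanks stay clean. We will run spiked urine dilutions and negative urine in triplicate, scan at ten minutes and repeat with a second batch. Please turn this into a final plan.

We want a red test line to mean that hCG has bridged the two antibodies, so could we get one without it? Aggregated gold might lodge at the line, or the conjugate might stick directly to the capture antibody. The salt titration, BSA block and spectrum make aggregation less likely, and either fault should also appear in negative urine, including any damage caused by drying. LH, FSH and TSH share the alpha subunit, but they would also need to bind our beta antibody to give colour. Some LH cross-reaction is possible, though it would not explain a line that appears only on spiking and strengthens with dose.

A missing line could mean failed release or flow, but then the anti-mouse control should fail too. Very high hCG can saturate both antibodies and weaken the test line while leaving the control visible. That would matter for unknown clinical samples, whereas we choose our concentrations and would see a downturn within our dilution series. Similarly, the beta core fragment in pregnancy urine is of little concern when we spike negative urine with intact hormone.

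Our likeliest difficulty is faint weak positives, since 5 µL at OD 3 is a modest amount of gold. We already have a rule for raising it, and requiring clean blanks stops us from mistaking extra background for better sensitivity. Triplicates and a second batch should show whether the result is dependable enough for a class, although we cannot predict the detection limit yet.

We will go ahead as written. We coat, block, wash and check the gold, stripe the alpha antibody at 1 mg/mL alongside the control line, and dry 5 µL of OD 3 conjugate in sucrose per strip. We then run spiked and negative urine in triplicate, scan at ten minutes, raise the OD only if needed, and repeat at the chosen loading with the second batch.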